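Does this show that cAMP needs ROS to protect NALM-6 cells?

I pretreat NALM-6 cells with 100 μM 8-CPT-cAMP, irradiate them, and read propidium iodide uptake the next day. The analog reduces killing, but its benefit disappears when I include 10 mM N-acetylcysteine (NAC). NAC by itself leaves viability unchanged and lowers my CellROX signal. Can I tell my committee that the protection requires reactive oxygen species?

Your controls omit unirradiated cells given NAC and 8-CPT-cAMP together. B-cell precursor leukemia cells tolerate each compound, but the pair triggers apoptosis. At your doses it can kill around a third of a culture without radiation, enough to masquerade as lost protection. The CellROX drop does not help, because this killing appears unrelated to scavenging.

Switch to ascorbate, since subtracting the NAC background will not repair the inference. Give 100 μM for an hour, add the analog, and irradiate 45 minutes later. Include vehicle, analog, ascorbate and both, each with and without radiation. Check that ascorbate lowers ROS two hours after exposure, and measure viability at 24 hours.

Look at the unirradiated pair first. Provided it is nontoxic, calculate killing for each treatment as 1 − (irradiated viability / matched unirradiated viability). Protection is how far the analog reduces that number. If protection falls along with ROS, confirm with another compatible scavenger before claiming dependence. If it persists despite lower ROS, your evidence points against a ROS requirement.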